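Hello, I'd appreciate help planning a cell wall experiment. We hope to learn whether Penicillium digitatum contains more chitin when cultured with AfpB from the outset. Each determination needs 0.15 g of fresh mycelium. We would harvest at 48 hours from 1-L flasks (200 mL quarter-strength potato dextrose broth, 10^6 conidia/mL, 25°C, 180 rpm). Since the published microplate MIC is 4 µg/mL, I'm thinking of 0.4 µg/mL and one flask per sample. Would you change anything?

I would change the dose first. A tenth of the MIC sounds mild, but in your setup a sixteenth is enough to abolish measurable growth of at least one strain.

For that strain, inoculate with 0.03 µg/mL AfpB, approximately MIC/130. Growth still falls by about 95%, to around 0.05 g per flask, so pool four flasks per determination to leave a margin.

Other strains need not match it. If yours is different, use the same spores and protein for a plate MIC and four of your flasks, one untreated and the others at MIC/4, MIC/32 and MIC/256. Weigh them at 48 hours. Keep close to MIC/4 if it provides enough. Should it fall short beside a healthy control, try successive replicated halvings of the lowest dose that underproduced.

Express chitin per unit of biomass, bearing in mind that stunting could contribute to any change. A brief treatment of pregrown cultures would test only the early response. For your question, replace 0.4 µg/mL with the flask-based dose, and plan on four flasks per sample at 0.03 µg/mL.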